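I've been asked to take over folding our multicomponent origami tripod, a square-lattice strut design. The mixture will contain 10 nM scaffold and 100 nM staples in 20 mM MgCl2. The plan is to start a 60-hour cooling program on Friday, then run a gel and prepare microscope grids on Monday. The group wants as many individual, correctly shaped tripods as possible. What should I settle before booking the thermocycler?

The schedule is what I should change. Most folding happens within a few degrees. In designs of this kind, sixty hours gives roughly the monomer band that 1–4 hours in that interval gives, plus many more multimers and aggregates. The evidence covers only a few designs, but I should expect the same of our tripod.

For square-lattice struts I could try 65–58 °C first. Some designs fold in the mid-50s, though, so I'd rather measure. I'll put 250 µL in the temperature-controlled fluorometer, with excitation and detection at 350 nm, denature at 67 °C, and drop one degree every 30 minutes. The steps with big scattering increases will define my window.

Production will be 15 minutes at 67 °C, then 30 minutes per degree through that window, stretched to an hour wherever the signal keeps rising, then straight to 4 °C. Clumps scatter too, so I still need the gel and micrographs of its leading band.

I'll book the fluorometer first and replace the weekend run with the short program.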